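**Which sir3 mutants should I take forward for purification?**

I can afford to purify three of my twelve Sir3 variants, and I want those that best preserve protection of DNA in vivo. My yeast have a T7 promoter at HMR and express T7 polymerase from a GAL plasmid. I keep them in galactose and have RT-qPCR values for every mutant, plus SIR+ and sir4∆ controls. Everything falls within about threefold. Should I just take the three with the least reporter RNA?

**Best answer:** Remeasure before choosing. Under constant polymerase exposure even wild-type silent chromatin leaks, squeezing a range of a hundredfold or more into the narrow one you describe. Good and mediocre protectors may therefore look alike.

Take fresh cells that haven't seen galactose, grow them in 2% raffinose, and induce with 2% galactose. Sample beforehand and at 0.5, 1, 2, 4 and 8 hours. Pick a time, probably two hours, when sir4∆ is high and SIR+ remains near background. Rank the variants there by normalized sir4∆ signal divided by normalized variant signal.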